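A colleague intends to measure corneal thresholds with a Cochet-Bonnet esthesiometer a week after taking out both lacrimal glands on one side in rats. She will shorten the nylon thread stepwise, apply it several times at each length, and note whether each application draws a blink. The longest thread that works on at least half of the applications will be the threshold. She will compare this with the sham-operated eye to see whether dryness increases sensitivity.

Each application ends with the thread leaving the cornea, and the plan doesn't say whether a blink at that moment counts. With von Frey testing in male Wistar rats a week after this surgery, that choice reverses the result. The dry eye responds less than the sham eye while pressed, yet often blinks on withdrawal, so accepting both makes it seem hypersensitive. Whether a Cochet-Bonnet thread does the same isn't established, and she should check in her own animals.

She should keep the contact time and the window after withdrawal uniform, and note blinks in each separately. At every length, she can then tabulate the percentage of applications with a contact blink, a withdrawal blink and either. Matching windows without a touch will show how much blinking to expect spontaneously.

Next she should derive each threshold twice, from contact blinks alone and from either kind, and compare the eyes both ways, repeating this at any later session. If the answers match, she can state her rule and proceed. Otherwise she should publish both thresholds, without concluding hypersensitivity from the combined one alone.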